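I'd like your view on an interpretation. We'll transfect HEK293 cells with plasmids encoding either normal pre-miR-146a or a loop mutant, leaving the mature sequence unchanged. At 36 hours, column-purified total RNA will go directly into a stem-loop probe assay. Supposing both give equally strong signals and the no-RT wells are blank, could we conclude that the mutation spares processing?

Not yet, because both samples receive the instructions for making the thing you measure. If instructions register as product, a shared background can hide a real difference. Leaving out an enzyme won't expose a background that depends on that enzyme.

Both your plasmids carry the mature sequence, and DNA passes through RNA columns. A poorly processed mutant could therefore read too high and be declared normal.

Even with a hydrolysis probe, stem-loop assays can report DNA encoding the precursor. The signal mostly disappears without reverse transcription, probably because reverse transcriptase also copies DNA, so your blank wells cannot rule it out. Treat each 5 µg of RNA with 4 units of DNase I for an hour at 37°C, keeping a matched mock aliquot. Inactivate, remeasure and reverse transcribe 10 ng of each. With ΔCt as target minus reference, inflation is about 2^(ΔCt treated − ΔCt mock). Compare the constructs using the treated values.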